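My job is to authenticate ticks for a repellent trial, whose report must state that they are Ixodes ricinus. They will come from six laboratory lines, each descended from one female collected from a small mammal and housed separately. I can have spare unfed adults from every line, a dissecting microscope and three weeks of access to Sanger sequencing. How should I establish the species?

Mixed stock would be most people's concern, but each line has one mother and its own housing. What matters more is that authentication means comparison with something whose own identity I would be taking on trust.

If that yardstick is misnamed, the wrong material passes and the right material may fail. Asking only whether I match the expected answer gives the alternatives no chance to appear.

The tempting yardstick here is a complete I. ricinus mitogenome. Yet JN248424.2 bears that label, and its 16S region is a perfect match for I. acuminatus, a tick of small mammals. I could certify the wrong line and credit the repellent with activity against a species it never met.

Neither length nor 100% identity vouches for a name, so I'll authenticate the references first. I need several independently identified sequences of I. ricinus and of each other Ixodes plausible on those hosts, searching synonyms too. I'll cut them to my 16S amplicon, build a bootstrapped maximum-likelihood tree with the six lines, and withhold references that stray from their own species. I'll repeat this with COI, which draws on different records, and key out the adults. A line enters the trial when all three agree. Otherwise its name stays provisional and I keep the vouchers.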